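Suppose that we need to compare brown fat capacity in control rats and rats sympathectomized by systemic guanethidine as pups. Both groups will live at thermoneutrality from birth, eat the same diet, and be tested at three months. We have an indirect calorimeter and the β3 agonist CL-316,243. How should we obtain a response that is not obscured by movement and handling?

Unequal cold recruitment is the usual worry, but lifelong warmth takes care of that. More troublesome is a treatment that eliminates a whole structure to test one of its uses. Its other uses go too, and their loss is easily misattributed. Thus, replacing an enzyme's stem with a minimal linker can make its sequence seem vital, when the trouble is possibly misfolding.

These rats lose cardiovascular reflexes along with the nerves to fat, which matters if we quiet them with pentobarbital. In sympathectomized mice, that practice can produce a large apparent deficit in normal brown fat, probably by limiting oxygen delivery. The same underestimate is only a suspicion in rats, which a pilot comparing both groups awake and anesthetized should settle.

Make awake recording the primary measurement. Acclimate the rats in a thermoneutral chamber for about 90 minutes, inject saline to measure the disturbance from handling, and wait for a steady baseline. Then give the agonist and record for three hours, using the mouse dose of 1 mg/kg subcutaneously as a starting point. Check any shortfall by measuring agonist-stimulated respiration in freshly isolated brown fat cells.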